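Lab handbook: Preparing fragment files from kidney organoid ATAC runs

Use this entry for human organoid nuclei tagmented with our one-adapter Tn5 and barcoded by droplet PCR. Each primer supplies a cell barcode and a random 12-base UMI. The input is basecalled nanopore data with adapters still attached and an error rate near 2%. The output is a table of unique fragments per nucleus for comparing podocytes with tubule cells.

Expect most reads with two tags to have matching UMIs, and keep them. The adapters on each strand are complementary and probably close into a temporary hairpin, allowing an untagged 3′ end to copy the 5′ tag. Matches are thus far commoner than the 4^(−12) predicted for independent ends.

1. Extract the tags before trimming, and reverse-complement one. Copies look unrelated when compared in opposite orientations.
2. Correct the two cell barcodes against each other. Set aside irreconcilable pairs, since these may be chimeras.
3. Make a histogram of the edit distance between each read's UMIs. Copies produce a large peak at zero with an error shoulder. Ends tagged by separate primers produce a low, broad peak around 7–8.
4. Shuffle UMIs among reads from the same nucleus, and pick a cutoff in the valley that few shuffled pairs pass. Exact matching is too strict, because only about (1−0.02)^24, or 62%, of true copies will agree perfectly.
5. Use paired UMIs for mutual correction only in the matched class, for example by favoring the higher-quality base. Unmatched UMIs are separate labels.
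6. Pass matched, unmatched and single-barcode reads to alignment. Filtering out the matches would waste around half the usable run.
7. Collapse duplicates by cell barcode and insertion coordinates. Count the UMIs within duplicate groups before relying on them, since later priming can add new ones to the same original fragment.
8. Verify that matching greatly exceeds the shuffled background and that the unmatched peak resembles it. If few reads match, revisit step 1 before blaming the reagents.
9. Check that matched reads have diverse UMIs and align once. Tag copying leaves the insert single, so an insert followed by its reverse complement is a separate artifact.
10. Record the class proportions. About four matches per five dual-tag reads is only a guide from one platform, and primer concentration, fragment length or cycling may change it.

This expectation does not extend to fragments with two different adapters or independently ligated UMIs.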